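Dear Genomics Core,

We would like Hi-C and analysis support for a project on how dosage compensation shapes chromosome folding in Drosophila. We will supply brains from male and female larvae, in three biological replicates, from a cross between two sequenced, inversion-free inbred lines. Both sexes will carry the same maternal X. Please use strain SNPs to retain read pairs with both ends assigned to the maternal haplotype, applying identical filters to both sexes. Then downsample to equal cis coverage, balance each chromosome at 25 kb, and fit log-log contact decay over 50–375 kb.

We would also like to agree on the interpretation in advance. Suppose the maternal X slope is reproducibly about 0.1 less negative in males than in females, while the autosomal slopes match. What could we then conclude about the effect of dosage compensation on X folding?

The male X differs from the female maternal X in two ways that matter here. It carries the dosage compensation complex, and it has no homolog. Since Drosophila homologs pair extensively in somatic cells, I need to consider what that partner does to the measurement.

A fragment of the female maternal X can ligate to its own chromosome or to the paternal copy beside it. Ordinary Hi-C would mix these products, but your requirement that both ends be maternal removes the second kind, apart from assignment errors. I therefore would not expect contacts between homologs to contaminate the slope much. Using the same maternal X and filters also largely rules out differences in SNP spacing and mappability, while downsampling deals with depth and the lines exclude inversions.

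Could losing those ligations to the homolog change the slope by itself? If the loss reduces contacts equally at all separations, it only lowers the curve, and balancing should absorb much of the variation between bins. However, the reads we retain still come from a chromosome that was paired when it was fixed. Lying against a partner could stiffen it or restrict how it folds back on itself over 50 to 375 kb. Discarding reads cannot undo that, so an unpaired X might have a shallower slope without any contribution from compensation.

Matching autosomes would argue against a general difference in fixation, library quality or chromatin state between the sexes. They cannot settle the pairing question, because they are paired in both. Replication cannot settle it either, since pairing and compensation change together in every sample. I am confident of this ambiguity, although I cannot say whether pairing would account for a little of the 0.1 or all of it.

I would run the analysis as proposed and agree on this reading: the male maternal X has relatively more distant contacts within the fitted range, which is consistent with an effect of dosage compensation but does not establish one. Before attributing it to compensation, I would want to see the slope move toward the female value, relative to autosomes, in stage-matched males depleted of MSL2, whose X remains unpaired.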